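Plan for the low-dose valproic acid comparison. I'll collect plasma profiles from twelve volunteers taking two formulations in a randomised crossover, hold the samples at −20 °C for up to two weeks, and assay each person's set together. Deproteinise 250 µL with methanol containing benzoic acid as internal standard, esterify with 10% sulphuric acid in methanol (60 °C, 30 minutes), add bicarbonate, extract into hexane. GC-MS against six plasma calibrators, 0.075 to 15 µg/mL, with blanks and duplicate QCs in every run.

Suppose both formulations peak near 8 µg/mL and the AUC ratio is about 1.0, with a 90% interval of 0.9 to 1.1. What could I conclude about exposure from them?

Valproic acid is a saturated branched fatty acid with no readily hydrolysed or oxidised group, and in plasma it is almost entirely the non-volatile anion. The assay measures total drug as its methyl ester against plasma calibrators treated the same way, and 8 µg/mL sits comfortably in range.

Could drug be lost on the bench, in the freezer or on thawing? For such a stable compound, ordinary handling and two weeks at −20 °C should cost very little. To distort the ratio, loss would also have to differ between formulations. Randomised order balances storage time, and assaying each person's set together cancels run differences, so storage does not change the reading.

I could conclude that the formulations give equivalent total exposure at this dose, because the 90% interval of 0.9 to 1.1 lies wholly within the usual 0.80 to 1.25 limits. Peak exposure looks similar too, and I'll calculate the corresponding Cmax interval for the formal bioequivalence statement. Average AUC differs by no more than about 10% at that confidence level.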